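With its gain set to zero, speech software should make every repetition of a vowel sound alike in the speaker's headphones. Roughly half the variation can nevertheless get through, probably because tracking and filtering are imperfect.

Likewise, a tail fused to a protein to cover its pairing surface can keep inhibiting after a supposedly disabling mutation, probably because it is held so near its target. Each nominal blank retains enough of the real thing to confuse the interpretation.

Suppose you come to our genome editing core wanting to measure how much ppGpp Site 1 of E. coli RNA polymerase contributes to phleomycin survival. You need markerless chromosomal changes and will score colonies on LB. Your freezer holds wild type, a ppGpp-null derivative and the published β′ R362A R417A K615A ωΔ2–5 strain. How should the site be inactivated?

The freezer strain is your nominal blank. Low-resolution structures guided its design, and it loses mainly phosphate contacts while keeping those that identify guanine. No tether is involved here, but the weakened site probably still binds, and good survival would lead you to underrate it.

Order β′ K615A I619A D622A Q623A instead, with ω unedited. Stripping out base recognition makes cells nearly as vulnerable as having no ppGpp. Then measure what the edit delivers. Mix 0.1 µM radiolabeled ppGpp with purified elongation complexes at up to 12.5 µM, and spot onto nitrocellulose. Look for an approximate wild-type Kd of 17 µM and negligible mutant binding before drawing conclusions from any modest survival defect.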